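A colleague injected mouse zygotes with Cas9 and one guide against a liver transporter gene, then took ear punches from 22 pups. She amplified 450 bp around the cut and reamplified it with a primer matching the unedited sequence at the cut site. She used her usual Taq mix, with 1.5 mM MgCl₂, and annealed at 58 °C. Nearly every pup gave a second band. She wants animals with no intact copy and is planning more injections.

Those bands may hide the pups she wants, because Taq can prime across small indels at 1.5 mM MgCl₂. She should test both annealing temperature and magnesium on wild type and known mutants, including a one-base indel. Labs disagree on whether hotter annealing suffices, so her controls must decide. Alongside a temperature gradient, she should titrate 0.75–1.5 mM MgCl₂, using 0.05 mM steps through the narrow likely window of 0.8–1.0 mM. She can then rescreen where wild type amplifies three times running and mutants stay blank, and sequence pups giving only the first product.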